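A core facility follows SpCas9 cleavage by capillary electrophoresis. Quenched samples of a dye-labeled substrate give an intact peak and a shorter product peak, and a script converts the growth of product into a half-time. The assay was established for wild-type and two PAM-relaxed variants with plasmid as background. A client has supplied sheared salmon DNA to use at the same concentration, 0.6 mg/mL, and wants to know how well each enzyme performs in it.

Most people would keep the dose, scale each trace to its last point and compare half-times. To see what this loses, suppose a fraction A of substrate is cut with rate constant k. The peak areas then give

Y = product/(product + intact) = A(1 − exp(−kt)).

Dividing by the plateau leaves 1 − exp(−kt), whose half-time is ln(2)/k. The amplitude has canceled out.

Yet amplitude is what can collapse when sheared genomic DNA replaces plasmid. Wild-type may keep a similar fast-phase rate while leaving roughly four-fifths of the substrate uncut. Relaxed variants may yield no product peak, making k indeterminate. The mechanism is unsettled, so no conversion by mass is available.

It follows that A and k must both be measured for each background. Premix substrate with each DNA at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, start with ribonucleoprotein, and quench from seconds to two hours. Fit unscaled Y, including a second exponential if it is resolved. Report missing peaks as detection limits, and compare enzymes at a dose where every product peak is quantifiable.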